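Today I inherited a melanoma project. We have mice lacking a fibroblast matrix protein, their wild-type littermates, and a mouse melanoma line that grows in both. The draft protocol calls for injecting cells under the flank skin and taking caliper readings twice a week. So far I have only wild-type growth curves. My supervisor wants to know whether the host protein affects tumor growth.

What could I say if the curves overlapped? Only that I had detected no effect under the flank skin. Tumors draw on local stroma, so the protein might matter in the dermis and be dispensable beneath it. Moving everything into the dermis would leave the opposite gap, since a natural site can also hide a host difference. The evidence for this is thin and comes from breast cancer models, so I must check it in melanoma myself.

I will randomize mice within each genotype to intradermal or subcutaneous injection, matching sex, age, cell preparation and dose, in a volume small enough for the dermis. A pilot at both sites will give me the variance for group sizes and a comparison day before ulceration.

I will calculate volume as length × width²/2 and model its logarithm against genotype, site, time and their interactions, with mouse as a random effect. Then I will test genotype by site directly and report each site's knockout-to-control ratio with its confidence interval. Any null gets labeled with its site, dose and time.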